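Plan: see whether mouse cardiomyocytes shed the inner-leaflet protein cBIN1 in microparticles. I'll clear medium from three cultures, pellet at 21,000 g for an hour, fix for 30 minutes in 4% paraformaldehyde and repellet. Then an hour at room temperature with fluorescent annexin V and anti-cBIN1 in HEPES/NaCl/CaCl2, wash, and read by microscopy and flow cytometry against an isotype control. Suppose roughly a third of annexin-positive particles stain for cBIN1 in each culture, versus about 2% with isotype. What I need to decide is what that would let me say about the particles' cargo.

Annexin V binds exposed phosphatidylserine in the presence of calcium, so it marks the particle membrane from outside. An antibody against an inner-leaflet protein needs access to the other face, which raises the question of whether omitting detergent matters. Paraformaldehyde does not permeabilize reliably, but fixation and repeated pelleting can leave some vesicle membranes leaky enough to admit antibody.

Poor access would cause missed particles. It would be a serious explanation for a negative result, but it cannot generate staining in a third of particles against 2% with isotype, repeated in three cultures. Enough epitope is evidently reachable, and any sealed particles hiding cBIN1 would only make the true fraction higher. The omission therefore does not threaten the finding that I am after.

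I could say that cultured mouse cardiomyocytes release annexin V-positive microparticles carrying cBIN1, with the protein detectable in roughly a third of those recovered at 21,000 g. Microscopy would support this by showing both labels on the same particles, and flow cytometry would supply the proportion.

I would report that proportion as a minimum under these staining conditions, without calling the remaining two thirds cBIN1-free. The staining does not itself establish which side of the membrane the protein occupies, but that is unnecessary for the present question. cBIN1 is part of the shed cargo.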